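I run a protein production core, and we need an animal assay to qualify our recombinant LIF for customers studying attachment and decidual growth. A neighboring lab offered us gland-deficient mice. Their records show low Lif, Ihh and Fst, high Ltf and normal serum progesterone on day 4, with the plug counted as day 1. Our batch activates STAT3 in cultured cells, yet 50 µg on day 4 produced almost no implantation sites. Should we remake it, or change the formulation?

Keep the batch for now, because this assay could fail with perfectly good protein. LIF triggers attachment only in a primed uterus, and those records suggest a weak tissue response to progesterone despite normal blood levels. Such mice may become receptive after your dose has cleared. Establish their timing before judging the product.

1. Measure uterine Ihh, Hdc, Fst and Ltf in untreated pregnant mutants on days 4 and 5, using day 4 controls as the reference. Look for the first three to rise and Ltf to fall toward control values. A lag of about a day is supported by only one line, so verify it here. If the targets never recover, or the progesterone receptor is absent, use different mice.

2. Dose on the day that best matches the reference. For day 5, inject 50 µg LIF intraperitoneally at 09:00. Give intravenous blue dye on day 6, count the bands, and verify attachment by COX2 staining around embryos.

3. Collect buffer-injected mutants on day 6 as well. Some may implant by themselves, which could make an inactive batch look active. Include a trusted LIF lot, and repeat the day 4 dose if you can spare protein. Success on day 5 alone would place the fault in the schedule.

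4. Treat decidual growth as a separate endpoint. Compare day 7 rescued mutants with day 6 controls so that the sites are equally old. Low Bmp2 and Wnt4, or vessels within the primary decidual zone, can follow late rescue even with active LIF.

5. If you see those defects, test longer priming by putting both genotypes into diapause. Ovariectomize on the morning of day 4, then inject 2 mg progesterone subcutaneously daily from day 5 through collection. On day 9, give 25 ng estradiol subcutaneously with 50 µg LIF. Read attachment on day 10 and decidualization on days 11 and 13. Good decidua would not prove that these mice can deliver litters.

For routine batch testing, glandless mice with normal progesterone responses would be simpler, since day 4 dosing suits them.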